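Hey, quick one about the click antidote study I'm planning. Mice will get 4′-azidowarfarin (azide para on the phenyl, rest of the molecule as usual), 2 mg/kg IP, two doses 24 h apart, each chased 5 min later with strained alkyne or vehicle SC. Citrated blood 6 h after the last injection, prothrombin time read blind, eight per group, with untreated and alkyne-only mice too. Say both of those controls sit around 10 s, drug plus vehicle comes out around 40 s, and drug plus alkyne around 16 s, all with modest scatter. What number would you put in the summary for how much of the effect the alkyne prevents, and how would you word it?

Following the drug from the syringe, the first question is whether the azide leaves it active at all. A tag could spoil binding, or be reduced to the amine on the way through the liver. But your drug-plus-vehicle mice go from 10 to 40 s, so plenty of activity survives. Equal potency with warfarin isn't established, but you don't need it, because both treated groups get the same compound.

With alkyne present, some drug clicks, some is cleared normally, and some reaches the liver enzyme first. The remaining prolongation could come from that escaped drug or from a weakly active triazole. Either properly counts as effect you failed to prevent, and the normal alkyne-only time gives no sign of a separate action on clotting.

From there, enzyme inhibition becomes a loss of functional factors, and that becomes seconds in the citrated plasma. This last conversion is strongly curved, since factors can fall considerably before the time moves much. A mouse at 16 s may still have a substantial deficit, so the percentage you calculate in seconds can't be relabelled as drug captured or factor activity restored. It remains a sound description of prothrombin time.

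I'd put 80%, from (40 − 16)/(40 − 10), with a confidence interval from the individual mice. I'd write: "Alkyne given 5 min after each dose prevented about 80% of the prothrombin time prolongation caused by 4′-azidowarfarin (16 s versus 40 s with vehicle; controls 10 s)." Keep "prevented", since the chase comes before anticoagulation has developed.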